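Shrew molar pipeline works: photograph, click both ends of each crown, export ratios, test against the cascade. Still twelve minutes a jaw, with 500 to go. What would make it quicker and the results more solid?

I'd batch the work and script everything except the clicks. Six clicks should take under a minute, so most of your twelve are probably handling and file management. Time five jaws to see which.

Photograph in runs at fixed magnification, using a simple cradle that levels the row, with all three molars and a scale in one frame. Then have a Fiji macro open each image, collect the points, save coordinates under the specimen ID and advance. Getting to five minutes would save nearly 60 hours. Automatic landmarking is only worth setting up if clicking remains the bottleneck or thousands more jaws are coming.

Spend some of the saving on widths, two more clicks per crown, because lengths miss the narrowing of a shrew's M3. The same tooth can be larger than predicted by length and smaller by area. That may not happen in your shrews, but neither measure is established as better, so test both on the same jaws and state the direction for each. Trace outlines on about 30 jaws to check that length times width is a fair proxy for area. Measure blind in random order, score wear, and remount and rephotograph 30 to estimate error, including some already finished to check that old and new methods agree.

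For the test, M2/M1 and M3/M1 share a denominator and will correlate even without a cascade. Also compare observed M3 with 2 × M2 − M1, reporting the mean deviation and confidence interval for each species and measure, since with 500 jaws even trivial departures can be significant.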